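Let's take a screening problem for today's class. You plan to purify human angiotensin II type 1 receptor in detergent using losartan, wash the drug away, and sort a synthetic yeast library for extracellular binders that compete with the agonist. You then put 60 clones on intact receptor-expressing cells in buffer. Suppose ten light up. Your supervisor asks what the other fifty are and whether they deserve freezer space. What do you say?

You say that you can't tell yet. In this system, some nanobodies bind the outside of the cell only with a particular antagonist present. Where we have structures, the nanobody reaches into the pocket and touches drug as well as receptor. How did it get selected on supposedly empty protein? Nobody knows. Leftover losartan, a detergent conformation and avidity on yeast are all possibilities.

So give every clone five wells at 250 nM: nothing added, losartan, two other antagonists and angiotensin II. Preincubate with ligand, keep it in the washes and final buffer, gate on receptor expression, and treat receptor-negative cells the same way. This can roughly triple your binders, and the extra ones come from the antagonist wells.

Could you borrow a losartan analog from next door? No, because one functional group can decide whether binding happens. Could you use losartan alone? Most drug-dependent clones do prefer it, perhaps just because it is small, but a clone can require a drug it has never seen.

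Tell your supervisor you will run all five conditions, titrate the specific hits with and without ligand, and keep the rest as unassigned.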